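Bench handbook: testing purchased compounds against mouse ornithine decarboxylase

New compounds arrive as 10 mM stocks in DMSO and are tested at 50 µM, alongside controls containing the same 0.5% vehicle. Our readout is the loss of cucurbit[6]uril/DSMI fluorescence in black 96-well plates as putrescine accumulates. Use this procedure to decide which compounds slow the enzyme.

1. Incubate reactions without reporter. DMSO displaces DSMI from cucurbit[6]uril, and 0.5% leaves roughly a tenth of the signal, even in matched controls.
2. Dilute timed aliquots at least 100-fold into reporter and read promptly. This brings DMSO to 0.005% or below.
3. Verify that limit with a solvent titration, because it varies with reporter and buffer concentrations.
4. Include putrescine standards with matching substrate and solvent, because dilution can make product undetectable.
5. Read each compound without enzyme before scoring sustained brightness as inhibition, since compounds can also bind the host.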